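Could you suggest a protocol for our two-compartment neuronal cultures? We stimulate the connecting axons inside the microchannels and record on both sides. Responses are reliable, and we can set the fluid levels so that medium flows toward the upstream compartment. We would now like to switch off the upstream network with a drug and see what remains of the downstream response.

Choose a drug that leaves those axons able to fire. I would use 50 µM each of CPP and CNQX upstream to shut down excitatory transmission. Do not count on your flow to make TTX safe. It can still remove the great majority of evoked responses, apparently by entering the channels, and you would mistake that for dependence on the upstream network.

Set the downstream level 2 mm higher, let things settle for 20 minutes, and rerun your baseline stimulation. Validation is sparse, so proceed only if upstream responses are gone and downstream ones hold.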